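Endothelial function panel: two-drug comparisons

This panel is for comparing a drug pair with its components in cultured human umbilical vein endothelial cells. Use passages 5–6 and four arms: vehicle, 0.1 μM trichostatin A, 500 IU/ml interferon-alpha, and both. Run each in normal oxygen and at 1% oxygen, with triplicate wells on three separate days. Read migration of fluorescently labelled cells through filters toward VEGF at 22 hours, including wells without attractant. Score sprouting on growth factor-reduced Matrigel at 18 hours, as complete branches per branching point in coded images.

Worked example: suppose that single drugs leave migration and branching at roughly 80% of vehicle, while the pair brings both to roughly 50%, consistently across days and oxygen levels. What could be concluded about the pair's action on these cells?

I'll first work out what two independent drugs would give. If each leaves 80%, together they leave about 64%, or 60% if I simply add the losses. The observed 50% is somewhat lower.

Could the pair just be killing cells? To explain the whole migration effect, it would have to remove about half of them, early enough to stop them crossing the filter. Trichostatin A at 0.1 μM is a modest dose, and 500 IU/ml interferon-alpha mainly slows endothelial growth, so I find that much death within 18 to 22 hours unlikely. Branches per branching point also depends less directly on cell number than a total count does, and extensive death would show as rounded, fragmented cells in the images. Losing roughly a fifth of the cells could explain the smaller gap between 64% and 50%, however, so I wouldn't build much on that gap.

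I also wonder about slowed division. These cells take roughly a day or more to double in full medium, and divide much less under typical assay conditions. Migration and cord formation begin within hours, so growth arrest could hardly halve both readouts.

I would conclude that the pair inhibits VEGF-directed migration and branching more than either drug alone, at both oxygen levels, with no sign that the effect requires hypoxia. The wells without attractant will show whether general motility falls too. The effect is at least roughly additive, while a claim of synergy would need a dose series with matched viability measurements.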